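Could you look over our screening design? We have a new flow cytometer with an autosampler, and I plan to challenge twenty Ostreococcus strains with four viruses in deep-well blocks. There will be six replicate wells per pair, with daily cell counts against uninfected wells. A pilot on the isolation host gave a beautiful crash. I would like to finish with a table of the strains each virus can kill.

Put some of that replication effort into soft agarose plates for all twenty strains. However precisely the cytometer counts, every well is a liquid culture, and strains that persist in liquid can still clear in a lawn. Your pilot cannot exclude this, because highly susceptible hosts tend to respond in both formats.

Divide each exponentially growing starter in two. Give the wells about 10^6 cells and 10^7 virus particles per ml, and follow infected/control counts for fifteen days. Set the other portion in 0.15% agarose, apply duplicate 3 µl drops of the same lysate, and grade clearing after a week under matching light and temperature.

Retest mismatches with serial dilutions, looking for individual plaques as evidence of propagation. Count virus particles too, calculating ln(final/initial concentration), and verify increases by titration on the isolation host against a cell-free control.

Your table needs separate columns for plate lysis, liquid lysis and virus production. Expect most mismatches to be positive only on plates, but keep the wells, since an occasional pair lyses only there.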